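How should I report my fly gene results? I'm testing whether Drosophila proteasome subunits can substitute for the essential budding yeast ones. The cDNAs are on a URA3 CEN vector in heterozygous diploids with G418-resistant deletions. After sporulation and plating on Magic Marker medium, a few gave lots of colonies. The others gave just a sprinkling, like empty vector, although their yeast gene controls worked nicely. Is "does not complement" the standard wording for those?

Hold that wording until you have dissected tetrads for each of them. Haploid-selection plating can lose something like a third of real complementation, and can even miss rescue by yeast's own gene. The reason is unsettled, though background colonies can conceal weak rescue. Your controls show that strong rescue is detectable, which leaves open whether a fly subunit works modestly.

Here is how to finish.

1. Keep the constructs with a clear colony excess as positives, once you confirm that growth depends on the plasmid.
2. Dissect all the others, each with empty vector and its yeast gene. Use nonselective medium such as YPD so every spore can be scored, and give small colonies about a week.
3. Count survivors per tetrad. Vector alone should yield no more than two. Rescue produces some tetrads with three or four, and three is enough because some spores never inherit the plasmid.
4. Replica-plate to G418, uracil dropout, and 5-FOA. Growth on the first two with failure on the last identifies a rescued deletion spore, however tiny its colony.
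5. Tally the G418-sensitive spores that grow without uracil. These wild-type plasmid carriers estimate how many deletion spores had a chance of rescue. Do twenty tetrads, then add more until the tally is about fifteen.
6. Write "complements" if rescued spores recur, and add "partial" if they are consistently smaller than those rescued by the yeast gene. Write "does not complement" only if enough tetrads yield none and the yeast gene rescues. If that control fails in tetrads, or deletion spores survive with empty vector, write "unresolved".

Even a firm negative could reflect expression, localization, or codon usage instead of different function. Also, the one-third figure has thin support and results vary among labs. Give plating and dissection their own columns, and see whether it holds for your fly genes.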